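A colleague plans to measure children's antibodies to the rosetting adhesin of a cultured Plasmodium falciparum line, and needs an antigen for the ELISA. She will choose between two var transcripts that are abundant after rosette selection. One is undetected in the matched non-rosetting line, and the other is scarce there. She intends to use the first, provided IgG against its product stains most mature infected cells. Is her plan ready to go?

The scarce transcript is enriched too, so it remains a candidate. A variant found only in rosetting parasites can stain on nearly every mature infected cell while another mediates rosetting. This is known from just one cultured line, but here it would mean surveying antibodies to the wrong protein. She should make both NTS-DBLα domains, measure their binding to uninfected erythrocytes, and compare IgG against each for rosette disruption, with irrelevant and non-immune IgG as controls. A binder stays in even if its antibody fails to block. She should coat her plates only after function has identified the antigen.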